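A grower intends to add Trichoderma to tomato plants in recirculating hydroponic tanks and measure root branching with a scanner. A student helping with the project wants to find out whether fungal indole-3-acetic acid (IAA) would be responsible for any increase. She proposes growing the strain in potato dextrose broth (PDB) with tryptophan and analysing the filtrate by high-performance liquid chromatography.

**1. Would a PDB positive explain the tomato roots?**

No, it would show capacity in that broth. Some Trichoderma strains positive there give no IAA detectable by thin-layer chromatography in dilute Murashige and Skoog medium, even with tryptophan, yet branch Arabidopsis roots on its agar form. Whether hydroponic solution behaves similarly has to be checked.

**2. How should she check?**

She should culture the strain in the tank solution beside PDB, each with and without 10 mM tryptophan, noting growth and any carbon source she has to add. She should compare peaks with an IAA standard, look for tryptophan dependence, and test extracts on DR5::GUS auxin reporter seedlings. Recovering IAA spiked into tank solution shows that a blank is meaningful.

**3. Suppose only PDB is positive. What then?**

She should leave that positive out of her explanation. Roots might still induce production, or traces might escape the assay. Her next step is mass spectrometry of solution and roots from inoculated and uninoculated tanks, before she accepts or rejects IAA.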